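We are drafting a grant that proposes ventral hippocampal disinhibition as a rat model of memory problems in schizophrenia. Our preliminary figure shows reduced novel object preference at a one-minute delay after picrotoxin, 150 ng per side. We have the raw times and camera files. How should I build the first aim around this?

Make validating that figure your first aim. Your dose, though labelled subconvulsive, can trigger seizure-related signs in most rats and curtail sampling, and either could explain your result. Stress-free conditions or 100 ng may not prevent this. Published experience is inconsistent, so review your files for wet dog shakes, wild running and clonus, and compare sample exploration between treatments. Claim a memory model only if impairment persists without signs or reduced sampling. Budget for dose piloting and counterbalanced muscimol too, because even one-minute recognition can require the dorsal hippocampus.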